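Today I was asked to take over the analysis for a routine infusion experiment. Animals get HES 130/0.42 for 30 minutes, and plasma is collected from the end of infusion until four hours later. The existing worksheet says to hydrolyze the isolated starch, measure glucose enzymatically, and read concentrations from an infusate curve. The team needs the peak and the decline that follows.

That curve assumes the circulating polymer still resembles the infusate. Can I trust this at the peak? No, because thirty minutes of cleavage and clearance have already produced most of the rise in substitution, and the enzymes miss substituted glucose. I will therefore assay samples and standards with o-toluidine too, and report its total-glucose-based concentrations throughout. They should run about 15–30% higher, at the peak as well as four hours on. Since support is limited to one product in pigs, I will measure the gap instead of applying a fixed multiplier.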